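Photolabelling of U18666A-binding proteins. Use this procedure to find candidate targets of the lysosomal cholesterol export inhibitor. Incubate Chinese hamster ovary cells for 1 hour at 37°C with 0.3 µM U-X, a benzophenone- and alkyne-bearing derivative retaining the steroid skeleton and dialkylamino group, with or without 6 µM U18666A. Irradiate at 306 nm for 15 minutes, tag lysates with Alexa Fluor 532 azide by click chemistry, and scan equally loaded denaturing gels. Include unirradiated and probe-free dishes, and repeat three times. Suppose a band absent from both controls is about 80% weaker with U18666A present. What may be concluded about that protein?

Let's start with what makes the band. It needs both probe and light, so we are seeing photochemical attachment of U-X, and can set aside autofluorescence or background click labelling. A twentyfold excess of the parent drug then removes about 80% of it, as we would expect if the two compete for a limited number of sites.

We might worry that the benzophenone and alkyne have destroyed the drug's activity. That could make us miss real targets, or label proteins that only like the added groups. But labelling driven only by those groups should not be blocked by U18666A, which has neither. The probe also keeps the steroid skeleton and amine. So the competition largely answers this worry for our band, even though it doesn't tell us whether U-X inhibits export.

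We should also ask whether the competitor could lower labelling without occupying the protein. Both compounds are lipophilic weak bases that collect in lysosomes, so excess drug could reduce probe accumulation there. To explain the whole effect, it would have to cut local probe concentration about fivefold. Some reduction is plausible at 6 µM, but that much generally takes higher concentrations of such amines, so it is the less likely reading. Other labelled bands staying steady would be reassuring, and an inactive analogue of similar basicity would test it directly.

We can conclude that the protein is a good candidate for specific, saturable binding of U18666A, directly or within a closely associated complex, which is what this procedure set out to find. We cannot yet say that it mediates the block in cholesterol export. For that, we would identify it by mass spectrometry, check that competition by analogues tracks their inhibitory potency, and test whether removing or overexpressing it changes export or drug sensitivity.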